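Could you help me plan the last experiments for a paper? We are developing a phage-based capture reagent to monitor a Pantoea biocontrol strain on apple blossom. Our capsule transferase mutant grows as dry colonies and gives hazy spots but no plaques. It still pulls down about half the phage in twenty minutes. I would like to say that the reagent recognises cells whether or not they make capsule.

Dry colonies reveal only the loss of bulk capsule. Long polysaccharide can remain, even in wcaJ knockouts, and such cells may capture most phage in an hour while other dry mutants capture next to nothing. Your reagent could therefore miss truly bare cells.

Start by obtaining at least one mutant in another capsule gene. Take roughly 10⁹ CFU of each strain, parent included, through hot phenol and water extraction, protein and nucleic acid removal, ethanol precipitation, ultracentrifugation to deplete LPS, and dialysis. Look for slowly migrating material on alcian blue-stained 12% SDS-PAGE, and check LPS with a separate silver stain.

Next, repeat the pull-down at equal densities, sampling at 10 and 60 minutes and stopping the parent before its burst. Percent bound is 100 × (1 − free titre / cell-free titre at that time).

Your claim gains support if cells without detectable polymer still bind. Withhold it if only polymer-bearing cells do. The haze may just be enzyme activity. Results vary even in Klebsiella, so check Pantoea directly, identifying any retained material with capsule antiserum.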